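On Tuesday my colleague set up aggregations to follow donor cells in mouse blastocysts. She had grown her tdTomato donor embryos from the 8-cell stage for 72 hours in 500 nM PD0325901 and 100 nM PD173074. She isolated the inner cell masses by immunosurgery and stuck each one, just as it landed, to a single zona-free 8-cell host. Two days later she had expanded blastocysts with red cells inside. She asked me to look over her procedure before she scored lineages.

Her pairing was sound. The side touching the host matters when a late inner cell mass carries a primitive endoderm layer. That layer must face the blastomeres, or it stays outside in place of trophectoderm and the embryo fails before term. Her two inhibitors prevent endoderm from forming, so these masses consisted only of epiblast and had no wrong side. She should score lineages as planned, expecting the host to supply both trophectoderm and endoderm. Her blastocysts will not establish whether such chimaeras reach term, which would require transfers.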